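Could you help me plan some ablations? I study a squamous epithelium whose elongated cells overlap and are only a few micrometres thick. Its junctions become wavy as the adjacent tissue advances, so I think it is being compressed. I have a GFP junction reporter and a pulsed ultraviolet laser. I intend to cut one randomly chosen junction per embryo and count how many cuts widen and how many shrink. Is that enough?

I would change how you choose targets. In such a thin sheet, a random junction may well have a nucleus below it. In fly amnioserosa, which generally moves inward after cutting, nuclear hits are associated with outward movement. Your count could therefore include false signs of tension.

Begin by combining your reporter with a red histone marker, and fire pilot shots to measure the reach of the damage. Just before each real cut, scan from the junction plane down through the nuclei. Accept the site only if all nuclei, whichever cell owns them, lie beyond that reach. Scan again afterwards, and have a colleague who doesn't know the outcome identify hits. Report those separately.

Add a group aimed deliberately over nuclei, and make a table of hit or spared against inward or outward. The association comes from one tissue and has no established mechanism, so this checks whether it applies to yours. Only widening with nuclei spared should make you consider local tension.

For analysis, try particle image velocimetry between 3 µm projections taken one second before firing and five seconds after, with a 3 µm interrogation window and a 6 µm search window. Remove the shortest 10% of vectors as noise. Calculate cos θ = v·(c−p)/(|v||c−p|), where v is the vector, p its position and c the cut. Angles under 90° count as inward. Summarise speed and inward fraction by embryo.

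Run two controls with the same timing. Uncut tissue should stay nearly still, and a tissue known to be under tension should recoil outward.

Finally, support any compression claim by comparing straight, curved and tricellular junctions and checking live cross sections for bulging. A cut can dismantle microtubules across the ablated cells, so the response reflects more than one junction. Leakage and wound contraction also remain possible at five seconds.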